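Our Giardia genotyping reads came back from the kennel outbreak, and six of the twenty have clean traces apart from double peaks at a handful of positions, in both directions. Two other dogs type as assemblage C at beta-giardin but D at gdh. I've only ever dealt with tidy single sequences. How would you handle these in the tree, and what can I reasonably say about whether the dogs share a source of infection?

I'd keep all the dogs, code the double peaks as ambiguities, and build a separate tree for each locus. Both patterns are common in canine Giardia. Double peaks can reflect mixed infection or allelic variation within one parasite, which has two nuclei and at least four genome copies. The C/D discordance most likely means mixed infection with each PCR favoring a different assemblage, though recombination is possible.

1. Call IUPAC codes where both reads show a second peak, using a consistent threshold such as 25% of the main peak.
2. Align with C and D references. Double peaks at most sites separating them indicate a mixture. A handful elsewhere, the likelier result for your six, suggests variation within one assemblage.
3. Check the discordant dogs' labels and negative controls, then repeat both PCRs in triplicate from fresh extracts. Assemblage-specific PCR or switching between replicates can reveal a mixture. Until then, report them as "C at bg, D at gdh."
4. Run IQ-TREE with references and 1,000 bootstraps, then repeat without the ambiguous sequences to check that the groupings hold. Leave mixed and discordant samples out of any concatenated tree.
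5. If you need actual haplotypes, use amplicon deep sequencing or sequence 10 to 20 clones per sample, distrusting variants seen only once. Sanger traces can't tell you which variants belong together.

Sequence matches can support a shared source but can't prove it, because these loci have limited resolution and common types occur in unrelated dogs. A rare haplotype shared at several loci is more persuasive, especially if unrelated local dogs lack it. Differences don't exclude a shared source either, since one contaminated run can carry several strains. Compare your types with pen assignments, arrival dates and onset dates, as positives at intake point to separate introductions.

If the types overlap, you could write: "The findings are compatible with transmission within the kennel, but do not distinguish a single source from multiple introductions."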